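A stem cell biologist would naturally assume that more days of induction give a better screen for differentiation factors. Yet powerful factors act within a day, and then slow their cells' growth and raise their death rate. In a mixed culture, unaffected cells progressively crowd out the most informative ones.

Any treatment that handicaps its responders can erase its own record in this way.

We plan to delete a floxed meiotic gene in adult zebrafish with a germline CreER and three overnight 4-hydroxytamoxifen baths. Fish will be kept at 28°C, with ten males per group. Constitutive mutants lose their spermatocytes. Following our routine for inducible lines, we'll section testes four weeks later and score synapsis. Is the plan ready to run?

The plan takes one late sample from a mixed population whose altered members are likely to be disadvantaged. Such samples favour whichever cells failed to respond.

| Screen | Testis |
|---|---|
| Factor induced | Gene deleted |
| Strong responders dwindle | Deficient spermatocytes may die |
| Undifferentiated cells dominate | Undeleted cells remain |
| Potent factor is missed | Synapsis looks normal |

So the plan needs a pilot. In mouse testes, protein loss can take only days and needs no division. If deficient cells then die unreplaced, the negative fraction peaks early and declines. This is only a suspicion in zebrafish, where meiosis is faster and mouse timings may be too slow.

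Sample daily from the last bath through day 4, and again on days 6 and 8, with bathed controls. Count spermatocytes per section area and stain for the protein. Adopt the earliest day when most are negative and their numbers remain close to normal.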